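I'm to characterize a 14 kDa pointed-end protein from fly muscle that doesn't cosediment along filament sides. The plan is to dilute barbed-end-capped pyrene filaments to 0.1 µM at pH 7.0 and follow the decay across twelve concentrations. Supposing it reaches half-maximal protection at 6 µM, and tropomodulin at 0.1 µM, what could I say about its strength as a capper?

The usual objection, that micromolar protection comes from coating the filament, is answered by the lack of cosedimentation.

What bothers me is that "strength" covers two opposite reactions, and I'd have watched just one. A barrier to entry isn't necessarily a barrier to exit, so a ranking on either may fail for the other. My reference happens to do both at similar doses, which makes this easy to forget. If I wrote "60-fold lower affinity", I could be dismissing a better growth blocker than tropomodulin.

There are small cappers whose elongation midpoints lie some 100 to 250 times below their depolymerization midpoints. The reason is unsettled, and one family's behavior only gives me grounds to check. For now, 6 µM would be a half-maximal inhibitory concentration for subunit loss and nothing more.

To say more, I need a growth curve for each protein. I'll run threefold steps from 2 nM into the micromolar range on seeds made of 0.8 µM F-actin and 8 nM capping protein, add 2 µM actin (8% pyrene), and compare initial slopes with a buffer control. If the fly protein's midpoint is tens of nanomolar, I'll call it a potent blocker of pointed-end growth that protects weakly against loss. If it is micromolar again, I can call it weak in both.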